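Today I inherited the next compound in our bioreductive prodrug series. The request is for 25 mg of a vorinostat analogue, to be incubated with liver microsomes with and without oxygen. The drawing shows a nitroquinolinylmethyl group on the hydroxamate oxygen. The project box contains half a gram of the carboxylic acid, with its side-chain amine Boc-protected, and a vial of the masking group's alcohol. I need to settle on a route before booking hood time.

My default is to make the alkoxyamine and couple it, so the question is whether that reagent will survive. The one that forces a different route is O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine. For that mask I would prepare the protected hydroxamic acid and alkylate it with the chloride, using sodium hydride in cold DMF. My drawing shows a nitroquinoline, however, and its hydroxylamine couples normally. I will keep the default and benefit from a guaranteed oxygen linkage.

First, I will join the alcohol to N-hydroxyphthalimide under Mitsunobu conditions, starting with 1.2 equivalents each of the phthalimide, triphenylphosphine and DIAD in dry THF. I will add the DIAD on ice, let the mixture warm, and purify the adduct.

Second, I will release the alkoxyamine with hydrazine hydrate, working in the hood because hydrazine is toxic. Once TLC shows complete cleavage, I can filter off the phthalhydrazide, wash out leftover hydrazine and take a proton NMR. I must keep acetone away, since it would form the oxime.

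Third, I will activate the acid in THF with PyBOP (1.1 equivalents) and triethylamine (2.5 equivalents), add the alkoxyamine (1.2 equivalents), and stir overnight at room temperature. After extraction and a column, I expect somewhere around 60–90%. I have not used this acid before, so a 30 mg test reaction comes ahead of the main batch.

Fourth, I will cleave the Boc group with trifluoroacetic acid and triisopropylsilane in dichloromethane for roughly an hour, then isolate the product by preparative reversed-phase HPLC.

Finally, I will record the mass and NMR spectra and run analytical HPLC against the parent inhibitor. Any parent already in the sample could be mistaken for microsomal release, so I will repurify if I see it.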